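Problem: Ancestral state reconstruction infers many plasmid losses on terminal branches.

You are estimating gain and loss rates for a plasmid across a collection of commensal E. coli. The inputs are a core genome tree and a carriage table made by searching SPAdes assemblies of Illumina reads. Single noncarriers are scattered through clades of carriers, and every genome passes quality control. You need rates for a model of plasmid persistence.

Possible cause: Some losses may have happened in the computer. Standard SPAdes can omit a complete plasmid despite having enough reads to build it, and each false zero can add an event to your tree. Good assembly statistics do not exclude this. Neither does inspecting the final graph, from which the plasmid may also be gone.

Remedy: Verify all zeros against the reads, including those that look unsurprising.

1. Combine the plasmid reference with the isolate's contigs and align its trimmed reads.
2. Measure the proportion of the plasmid covered and its median depth relative to the chromosome's. Take cutoffs from known positives and negatives.
3. Change the entry to present if coverage is almost complete at a depth typical of carriers. Hits limited to mobile elements do not qualify.
4. Seek support from plasmidSPAdes, without treating an empty result as absence.
5. Code doubtful isolates as unknown pending PCR on the sequenced DNA.

Refit the rates using the corrected table. Remaining terminal losses may still include plasmids shed in culture or missed during DNA preparation.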